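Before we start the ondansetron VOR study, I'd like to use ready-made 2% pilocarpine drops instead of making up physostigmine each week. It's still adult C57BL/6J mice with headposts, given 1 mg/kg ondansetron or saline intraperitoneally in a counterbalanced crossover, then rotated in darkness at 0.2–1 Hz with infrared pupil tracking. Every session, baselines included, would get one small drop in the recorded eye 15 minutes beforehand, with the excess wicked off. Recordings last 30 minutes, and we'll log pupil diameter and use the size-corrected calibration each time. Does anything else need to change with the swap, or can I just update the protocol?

The drop serves to keep the pupil small enough to track in darkness. Physostigmine does this by preserving acetylcholine released at the iris, whereas pilocarpine stimulates the sphincter's muscarinic receptors directly. Pilocarpine therefore needs no ongoing parasympathetic drive, which suits recording in the dark, and 2% is an ordinary strength for producing miosis.

The two drugs may give different pupil sizes or time courses, and diameter affects the conversion of pupil displacement into eye angle. However, recording runs from 15 to 45 minutes after application, a reasonable window for pilocarpine's action. Diameter is already logged and the size-corrected calibration is applied every session, so a different or slowly drifting pupil is accounted for. Any inadequate constriction would be evident in the routine recordings.

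Systemic absorption deserves consideration in so small an animal, since each microlitre contains 20 micrograms of drug. A small drop in one eye with the excess wicked away limits exposure to far below the doses used to provoke seizures. A minor cholinergic effect cannot be excluded, but physostigmine carried that possibility too, and the same drop accompanies baseline, saline and ondansetron sessions. Ondansetron blocks 5-HT3 receptors and has no appreciable antimuscarinic action at this dose, so there is little reason to expect the miotic to behave differently between arms. Counterbalancing also distributes any effect of repeated application across the treatments.

Blurred vision or reduced retinal illumination could matter for optokinetic testing or visually driven adaptation, but rotation in darkness supplies no visual stimulus. Pilocarpine also has no meaningful action at the nicotinic junctions of the extraocular muscles. Finally, because the study has not begun, no physostigmine sessions need to be pooled with the new ones, and a bridging comparison would serve no purpose.

The swap requires no further changes. Update the protocol to specify 2% pilocarpine and proceed with the existing timing, application and calibration.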